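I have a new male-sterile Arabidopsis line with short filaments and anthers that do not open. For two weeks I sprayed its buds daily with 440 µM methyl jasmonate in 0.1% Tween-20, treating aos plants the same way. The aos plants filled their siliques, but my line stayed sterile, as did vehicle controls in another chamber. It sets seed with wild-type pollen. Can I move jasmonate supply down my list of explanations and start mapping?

Yes, go ahead. A failed spray is ambiguous when the compound is a polar conjugate, since even the active hormone JA-Ile barely restores fertility that way, probably through poor entry into buds. You used methyl jasmonate, which rescues reliably, and that very treatment worked on your aos plants. The ordinary reading therefore holds, and a simple shortage of jasmonic acid is unlikely. Cross the line with wild type, collect sterile F2 plants and map as usual, considering genes for jasmonate conjugation, perception and downstream stamen development.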